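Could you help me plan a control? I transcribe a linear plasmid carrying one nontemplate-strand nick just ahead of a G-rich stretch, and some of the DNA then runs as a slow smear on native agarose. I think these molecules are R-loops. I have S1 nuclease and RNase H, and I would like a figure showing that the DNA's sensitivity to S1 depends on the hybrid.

Expect that RNase H may increase cutting. The displaced strand has a free end and can fold, apparently into hairpins, so removing the RNA leaves bare template for S1 to break.

Choose an S1 dose that barely cuts nicked, untranscribed DNA. Test nicked and unnicked DNA, transcribed and untranscribed, with neither enzyme, each alone, and both added together, since gaps may close. Look for a sharp fragment ending at the nick and a downstream smear, strong only with nicking, transcription and both enzymes. Confirm hybrid removal separately through loss of the S9.6 antibody supershift.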